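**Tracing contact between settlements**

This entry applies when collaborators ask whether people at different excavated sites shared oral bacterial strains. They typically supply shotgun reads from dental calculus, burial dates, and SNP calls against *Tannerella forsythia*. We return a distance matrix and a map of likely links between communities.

1. Assemble and bin every individual's reads before using the supplied calls. Ancient calculus frequently contains *Candidatus* Tannerella abscondita, which maps like an early *T. forsythia* strain without prtH and forsylisin.
2. Cluster good bins with genomes spanning the genus at 95% average nucleotide identity, and verify the clades. Coverage and damage cannot distinguish these sister species.
3. Remap to all cluster representatives together and flag mixtures, which distort distances.
4. Calculate distances within species only. Otherwise, unconnected villages appear linked merely because both yielded the same species.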